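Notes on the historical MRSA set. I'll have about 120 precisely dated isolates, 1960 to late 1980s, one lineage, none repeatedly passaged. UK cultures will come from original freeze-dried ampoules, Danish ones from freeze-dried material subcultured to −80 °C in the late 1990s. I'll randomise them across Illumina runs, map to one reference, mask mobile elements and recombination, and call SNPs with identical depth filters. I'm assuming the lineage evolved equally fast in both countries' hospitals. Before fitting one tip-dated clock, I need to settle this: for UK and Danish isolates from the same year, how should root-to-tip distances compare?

The Danish isolates have had an extra round of growth, and both sets have spent decades in storage. Could either have gained enough mutations after isolation to make the dates misleading?

That would take substantial replication, and freeze-dried or frozen cells do not divide. Dried cells can suffer some DNA damage, but scattered lesions do not appear in a consensus sequence, and picking a single survivor should fix few changes, if any. Revival and subculture add perhaps 50 to 100 generations. At roughly 0.001 mutations per genome per generation, that is about 0.1 SNP per isolate.

For comparison, circulating S. aureus gains roughly 3 to 8 core SNPs a year, or around 100 to 200 across my sampling window. Even one or two laboratory SNPs would amount to months of evolution and be lost in the ordinary variation between isolates. Prolonged passage or years in stab cultures could matter, but neither applies to this set.

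UK and Danish isolates from the same year should therefore have about the same root-to-tip distance. Individual isolates will scatter, and close relatives will share some of that scatter, but both countries should follow one rising line with no appreciable storage offset. Randomised runs and identical filters give no reason to expect a technical offset either.

I'll use the original isolation dates as tip dates, run the usual root-to-tip regression and fit one clock to the pooled set.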